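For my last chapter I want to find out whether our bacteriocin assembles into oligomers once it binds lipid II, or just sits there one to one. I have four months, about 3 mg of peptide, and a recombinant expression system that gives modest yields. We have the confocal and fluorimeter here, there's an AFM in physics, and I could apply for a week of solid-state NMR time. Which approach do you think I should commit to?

I'd commit to fluorescence, which is in house and needs little peptide. Solid-state NMR usually takes milligrams of isotope-labelled material, a gamble with your yields and deadline.

Label about 0.5 mg at a single site, in separate donor and acceptor batches, and confirm both still kill. Measure FRET on DOPC vesicles with 0.1 to 0.5 mol% unlabelled lipid II, against lipid II-free vesicles. Oligomers should give FRET that persists at low surface density and falls when you substitute unlabelled peptide. Then look for clusters on giant vesicles by confocal.

If labelling destroys activity, try pyrene-lipid II excimer fluorescence with unlabelled peptide, using nisin as a positive control. Dye on the usual stem lysine can hide clustering if your peptide binds the stem, even when nisin works, so check a negative by imaging lipid II with NBD at its tail's far end, if available. Confirm either result with unlabelled lipid II by AFM on supported bilayers, since it resolves fibrils and patches well. Give labelling one month before switching.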